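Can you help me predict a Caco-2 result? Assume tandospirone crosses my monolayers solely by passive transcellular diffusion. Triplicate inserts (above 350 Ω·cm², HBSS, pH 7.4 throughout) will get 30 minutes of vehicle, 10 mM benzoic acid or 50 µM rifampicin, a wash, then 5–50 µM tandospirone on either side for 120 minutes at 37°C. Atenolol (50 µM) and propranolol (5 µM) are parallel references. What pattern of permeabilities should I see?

Let's draw the monolayer with pH 7.4 on both sides. Tandospirone is a weak base, so matching the pH gives us the same neutral fraction in each chamber and no trapping bias between them. Passive flux then scales with concentration, and permeability stays constant.

What else could the pretreatments do? Benzoic acid at 10 mM could acidify weakly buffered HBSS, but at your stated pH it is almost entirely benzoate, adds only roughly 20 mOsm, and is washed away. Any small intracellular pH shift should relax quickly. Rifampicin can induce enzymes and transporters, but this exposure is too brief and Caco-2 cells respond poorly anyway. Residual transporter inhibition has nothing to act on under our assumption.

Could the vehicle or wash loosen the junctions? Ordinary low solvent levels and warm HBSS containing calcium and magnesium should preserve them. A small leak would also add little to a fast transcellular flux, so we would see atenolol rise well before tandospirone changed.

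Then we have the plastic, filter and cells, which can retain some lipophilic base, while two hours of rapid transport runs down the donor. Together these could lower a simple endpoint estimate by roughly 10–30%, somewhat more from the smaller apical chamber. That is unlikely to mimic twofold efflux, and it applies equally across pretreatments. We can check recovery and use early samples or a depletion-corrected calculation.

We should therefore see flux rising proportionally from 5 to 50 µM, with essentially constant permeability, an efflux ratio near one, and no meaningful effect of benzoic acid or rifampicin. Tandospirone should sit near propranolol, roughly in the 10⁻⁵ cm/s range, and far above atenolol at roughly 10⁻⁶ cm/s or less.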